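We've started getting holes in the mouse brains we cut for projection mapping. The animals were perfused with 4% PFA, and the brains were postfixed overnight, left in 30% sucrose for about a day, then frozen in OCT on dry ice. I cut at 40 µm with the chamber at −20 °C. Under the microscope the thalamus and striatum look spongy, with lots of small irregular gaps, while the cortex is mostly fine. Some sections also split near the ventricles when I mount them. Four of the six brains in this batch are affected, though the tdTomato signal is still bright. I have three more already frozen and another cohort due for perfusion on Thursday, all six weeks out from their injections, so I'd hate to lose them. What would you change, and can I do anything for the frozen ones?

This sounds like ice crystal damage from incomplete cryoprotection, made worse by slow freezing. Sucrose reaches the center last, and the center freezes last, which explains the spared cortex.

For Thursday, keep the overnight postfix, then use 15% sucrose in PBS until the brains sink, followed by 30% until they sink again, usually two to three days altogether at 4 °C. Give them an extra day in fresh 30%. Blot them dry, embed in minimal OCT, and freeze in isopentane cooled to about −45 °C with dry ice. Store them sealed at −80 °C. Try a spare brain first, since the others can wait several days in sucrose. If it still has holes, cut the cohort unfrozen on a vibratome at 50 to 70 µm.

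Poor perfusion is the next suspect, particularly if the four bad brains were pink or soft. In that case, use fresh PFA and check that the liver clears during the flush.

The splits probably reflect the same weakened tissue. Float sections onto slides from PBS with a soft brush. If they crack during cutting, use a fresh blade and try −18 °C.

For the three frozen brains, cut a few test sections from one, reaching the striatum, and carry on if they look intact. Existing holes can't be repaired. If the tissue falls apart, you can thaw that brain in cold 30% sucrose, leave it two to three days, and refreeze quickly. This may improve handling but risks further damage, so first try collecting 50 to 60 µm sections directly onto charged slides.

With bright tdTomato, even the damaged brains will probably show which regions receive projections. Be cautious about axon density in the spongy areas, and record which brains were affected.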